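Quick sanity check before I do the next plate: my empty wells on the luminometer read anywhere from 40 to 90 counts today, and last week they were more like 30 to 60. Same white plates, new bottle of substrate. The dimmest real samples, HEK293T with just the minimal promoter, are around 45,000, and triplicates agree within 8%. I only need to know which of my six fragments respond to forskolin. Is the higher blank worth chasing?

No, it isn't worth chasing. Your highest blank is 90 counts and your dimmest sample is about 45,000, so background is at most 0.2% of the signal. The rise of 30 counts or so is tiny beside the 8% spread in your triplicates, and it can't change which fragments you call responsive. A shift that small could come from the new substrate or ordinary variation in the instrument and plate.

Go ahead with the next plate. Keep the forskolin and vehicle wells for each fragment on the same plate, with matched DMSO, and read them with the same batch of substrate. Include the minimal promoter with and without forskolin too, since it can respond a little by itself, and judge each fragment's fold induction against that. If you normalise to Renilla, glance at its raw counts, because forskolin can raise the control reporter, particularly one driven by CMV, and shrink the apparent response.

I'd only look at the blanks again if they climbed into the high hundreds or thousands.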